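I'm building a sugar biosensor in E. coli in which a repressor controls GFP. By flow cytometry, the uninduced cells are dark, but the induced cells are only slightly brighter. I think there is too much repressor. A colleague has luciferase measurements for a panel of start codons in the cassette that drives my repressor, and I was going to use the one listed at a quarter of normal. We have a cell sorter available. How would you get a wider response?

Let the sorter choose among start codons placed on the repressor itself. A codon giving a quarter of normal luciferase could give nearly full repressor expression or almost none. The coding sequence probably matters through mRNA folding and nearby starts, so sharing a cassette preserves neither strength nor rank.

1. Read the repressor's first few codons for other in-frame starts. One could keep repression high regardless of your substitution.
2. Amplify the construct with primers that are fully degenerate at the repressor's three start positions, leaving GFP alone. Confirm by sequencing the pool that each position contains all four bases about equally.
3. Collect enough independent transformants. If a fraction f is acceptable, n transformants contain a hit with probability 1 − (1 − f)^n. Even if only one codon in 64 works, 300 give about 99%. Sorting more cells cannot restore variants missing from the transformation.
4. Sort for dim cells without sugar, regrow them, and then sort for bright cells with sugar. Both gates matter, because many variants may make too little repressor and glow constantly.
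5. Test individual survivors beside the original sensor, recording background, induced signal and growth. Keep good performers even if their codons look dead in the luciferase panel.
6. Sequence those clones, rebuild each change in the original plasmid, and repeat the full dose response.
7. Measure repressor protein before attributing the improvement to a lower level. For numerical comparisons, first run a broad dilution series of every lysate, and use a strain lacking the repressor gene as the blank.

Support for this approach comes from only a few E. coli genes, so the rebuilt sensors are your real test. If sorter time falls through, make the standard start and its nine single-base variants, and rank those by sensor response.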